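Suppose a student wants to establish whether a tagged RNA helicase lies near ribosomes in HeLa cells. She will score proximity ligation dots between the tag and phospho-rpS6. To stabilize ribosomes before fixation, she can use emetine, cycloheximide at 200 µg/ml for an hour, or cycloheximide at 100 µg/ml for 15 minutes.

**Which treatment should she pick?**
She should pick the 15-minute treatment. It preserves one RNA-binding protein's signal in these cells, whereas both alternatives reduce it and could conceal a real association.

**Would fewer dots prove release?**
No. She must first measure the helicase and phospho-rpS6, and check on a sucrose gradient whether the helicase leaves ribosomes.

**How does she decide whether to keep the drug?**
Her helicase may behave differently, so she includes drug-free cells and a tag-only control. She keeps the treatment if dots per cell match drug-free counts, and omits it if they fall.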